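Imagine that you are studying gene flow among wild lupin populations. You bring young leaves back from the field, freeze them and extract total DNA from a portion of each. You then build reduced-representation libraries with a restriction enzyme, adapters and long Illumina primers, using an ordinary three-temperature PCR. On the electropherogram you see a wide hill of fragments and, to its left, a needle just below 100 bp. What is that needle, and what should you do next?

Most of you will answer primer dimer, and you might be right. But the instrument measures length, and you have just made a claim about origin. Your tube also holds multicopy organelle genomes. If a long primer partly pairs with one of those, it can start a tiny amplicon with no ligation at all. That amplicon then copies efficiently at your library's expense.

This appears to happen in common bean, where a PstI library peak around 90 bases long is probably mitochondrial. The partial pairing is an inference, and bean is not lupin, so you ask your own material.

Set up the same preparation six times, with water, lambda DNA, total lupin DNA, and purified DNA from nuclei, chloroplasts and mitochondria. Does the needle appear with water or lambda? Then look to your reagents. Does it appear only with total and mitochondrial DNA? Then you have a mitochondrial product, and you attack it in two places.

The first is the extraction. Put frozen, ground leaf into 100 millimolar Tris-HCl at pH 8, 50 millimolar sodium chloride, 0.5 percent Triton X-100 and 1 percent beta-mercaptoethanol. Triton breaks the organelle membranes. Ten minutes at 200 g brings down the nuclei, so you throw away the liquid and extract what remains.

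The second is the PCR. With primers long enough to bind at 72°C, you can anneal and extend together, at a temperature that discourages partial matches. Give it two minutes at 95°C, then about twenty-four cycles of twenty seconds at 95°C and twenty at 72°C, then five minutes at 72°C. Adjust the count to get sufficient material without favoring small fragments.

Now run another trace, and see whether the needle has dropped while the hill stands. Afterward, cut approximately 200 to 500 base pairs from a gel of your pool. Why that order? Because the gel removes short products of every origin, and would tell you nothing about whether you had fixed the cause.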